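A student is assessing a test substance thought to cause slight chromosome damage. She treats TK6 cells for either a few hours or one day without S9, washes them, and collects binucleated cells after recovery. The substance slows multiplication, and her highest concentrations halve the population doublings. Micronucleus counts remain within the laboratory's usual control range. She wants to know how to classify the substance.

1. Do adequate toxicity and a recovery period establish a negative?

They do not. Oestradiol, which also slows cycling, can escape detection under these conditions and yet induce micronuclei with longer treatment. Recovery only allows division after the substance has been removed, whereas division in its presence may be what matters.

2. What should she run next?

She should expose cultures for 48 hours, alongside 4-hour and 23-hour arms and controls for each. Every exposure ends with washing and 23 hours in 4.5 µg/mL cytochalasin B. Using parallel cultures without the blocker, she should find each arm's concentration giving about 50% relative population doubling, since prolonged treatment can require far less substance.

3. How should she interpret the outcome?

A significant, concentration-related increase above historical limits at acceptable toxicity counts in any arm, with the duration stated. Three valid negative arms support a negative without metabolic activation, although marked arrest at washout would leave the timing in question. Evidence for the extension comes only from oestradiol, making it precautionary here.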